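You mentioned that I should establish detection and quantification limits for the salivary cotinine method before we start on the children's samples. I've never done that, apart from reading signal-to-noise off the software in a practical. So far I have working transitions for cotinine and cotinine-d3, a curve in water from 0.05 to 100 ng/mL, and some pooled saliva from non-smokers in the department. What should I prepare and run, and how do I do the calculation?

Use replicate low-level spikes in saliva, since water gives optimistic limits.

1. Screen your pool, because passive exposure leaves cotinine. If it shows a peak, find cleaner individual donors.
2. Inject cotinine-d3 alone, since any unlabelled cotinine in it can raise your limits. If a cotinine peak grows with the amount added, use the least that gives precise areas, or another lot.
3. Prepare saliva calibrators, seven blanks and seven replicates each at 0.02, 0.05, 0.1 and 0.2 ng/mL.
4. Add cotinine-d3 to all, extract each separately and run over three days, weighting the curve 1/x².
5. For the detection limit, multiply the standard deviation of concentrations at the lowest consistently detected spike by 3.14 (Student's t for seven replicates). If blanks give readings, also calculate their mean plus 3.14 standard deviations, and take the higher result.
6. The quantification limit is the lowest spike above that with CV and bias within 20% and an acceptable qualifier ratio. Aim for 0.05 to 0.1 ng/mL for passive exposure.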